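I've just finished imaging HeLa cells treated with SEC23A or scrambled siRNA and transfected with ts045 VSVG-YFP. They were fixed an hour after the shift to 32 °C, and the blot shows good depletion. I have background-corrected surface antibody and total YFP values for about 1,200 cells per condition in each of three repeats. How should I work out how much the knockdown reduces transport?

Most people would drop the brightest cells and average the rest. That can hide this defect, probably because SEC23B handles light loads alone. Keep healthy bright cells and split by total YFP, using shared boundaries: the control's top fifth is high, and the remainder is low or medium. For each class and repeat, report 100 × (1 − knockdown median / control median) of surface/total signal, with high as your main comparison. Expect roughly 30% inhibition there and 10% elsewhere. Those figures are thinly supported, so plot your own transport against expression.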